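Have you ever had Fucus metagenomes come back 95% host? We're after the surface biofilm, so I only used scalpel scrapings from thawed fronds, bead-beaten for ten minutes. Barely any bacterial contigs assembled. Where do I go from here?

That much host is unsurprising with this preparation. Scraping removes algal cortex, thawing ruptures host cells, and ten minutes of beating releases still more DNA. I'd change the sampling first and wash the bacteria off, since even swabbing damages host cells.

Use fresh or remaining frozen fronds, avoiding wounds and receptacles, which shed gametes. Rinse in sterile seawater, then shake 1.5 to 5 g for two hours at 25 °C and 180 rpm in sterile PBS with 1% detergent and enzyme biofilm remover, such as BFR Peroxyvir. Plain buffer detaches few bacteria. Clear debris at 300 × g for 15 minutes, then spin the supernatant at 10,000 × g for 10 minutes at 4 °C.

Extract the pellet with inhibitor removal, trying the bead-free QIAamp Fast DNA Stool kit, as beating can increase chloroplast carryover. Yields will be small, so pool several pellets per individual, include blanks, and use a low-input library kit.

If washes give too little, sonicate briefly in a bath and collect the cells on a 0.2 µm filter. If host persists, try selective lysis and DNase on fresh washes, accepting that some bacteria will be lost too.

The gain for Fucus metagenomes is uncertain, so compare methods on three or four fronds by shallow sequencing before committing. Ordinary 16S qPCR can mislead because it also counts chloroplasts.

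For the existing data, remove reads mapping to Fucus nuclear and organelle genomes, then coassemble the remainder or profile the reads directly. If no fronds are available, sequence deeper, allowing at least 100 Gb for every 5 Gb of bacterial data.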